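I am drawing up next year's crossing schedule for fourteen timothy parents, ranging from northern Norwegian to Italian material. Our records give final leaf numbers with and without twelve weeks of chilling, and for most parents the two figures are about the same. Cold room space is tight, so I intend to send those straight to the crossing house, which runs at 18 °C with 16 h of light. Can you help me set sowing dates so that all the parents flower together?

A schedule built on those records could leave you with some parents heading weeks late and others never heading. In timothy, leaf number often stays level even where cold speeds flowering or is essential for it. Treat those parents as undetermined, and get heading times before fixing dates.

1. Chill vegetative plants of each parent at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks. Add known northern and southern checks. Start the longest treatment first so that all finish together.
2. Move them into your crossing house at 18 °C and 16 h. Keep that day length, because 12 h can prevent flowering even after cold, while 20 h can conceal a requirement.
3. For about 100 days, record each plant's heading date and the proportion heading. List the plants that fail. If nothing heads, retest with longer days.
4. Sort tillers into vegetative, elongating and generative. An elongating tiller has nodes you can feel but a vegetative apex, so it offers nothing to cross. Dissect any you doubt.
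5. Calculate 100 × generative tillers ÷ total tillers, separately for main and side tillers. Main tillers saturate first and can understate the whole plant's need. Choose the duration beyond which heading date and both percentages stop improving.
6. Label each parent at 16 h. It is cold-requiring if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if unchilled plants head just as quickly and completely.

Only unresponsive parents can skip chilling at no cost. For each sowing date, count back from your target heading date by the days to heading, the chilling period and the time needed to raise seedlings.

To save cold room space, try an additional 20 h treatment, in which northern parents may head unchilled. These settings rest on limited greenhouse evidence, and heading can vary between runs, so confirm that the checks separate and repeat the trial before committing.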